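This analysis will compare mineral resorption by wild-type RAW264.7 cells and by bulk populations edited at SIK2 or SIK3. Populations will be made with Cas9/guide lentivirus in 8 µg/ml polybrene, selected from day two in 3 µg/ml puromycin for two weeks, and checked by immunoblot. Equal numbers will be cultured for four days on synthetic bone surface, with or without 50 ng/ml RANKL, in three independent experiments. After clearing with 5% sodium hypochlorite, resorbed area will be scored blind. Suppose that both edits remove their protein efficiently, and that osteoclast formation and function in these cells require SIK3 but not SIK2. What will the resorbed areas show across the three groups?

The edited populations will have been through infection, Cas9 expression and selection, while the wild type will not, so it is worth asking whether that history could suppress resorption. Puromycin at this dose usually kills unprotected cells in roughly two to four days, leaving ten or so days for resistant cells to expand. The acute responses to polybrene and virus should also fade within days. Two weeks adds only about four to six passages, which is usually too few to abolish differentiation in a competent, early-passage stock, and bulk populations average out clonal variation. A modest loss is possible, but mimicking an essential gene would take a nearly complete one. The SIK2 population has the same history, so strong resorption there would show that the procedure is tolerated.

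The next question is whether cells that escape editing could fill the gap. If roughly 5 to 10% retain functional SIK3, they could form a few osteoclasts. However, fusion depends on competent cells meeting, and they would have little time to catch up. RAW264.7 cells generally begin fusing around day three at this RANKL dose, leaving only a day or two for resorption. That short window should give measurable pits while making it unlikely that the controls exhaust the coating and mask differences.

With RANKL, I expect clear resorption by wild-type cells, a broadly similar area from the SIK2-edited population, and a much smaller area, near background with perhaps a few scattered pits, from the SIK3-edited population. Without RANKL, all three should show essentially none. A non-targeting guide population would help you interpret any small difference between wild type and SIK2, but the large SIK3 deficit should be clear in the design as it stands.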